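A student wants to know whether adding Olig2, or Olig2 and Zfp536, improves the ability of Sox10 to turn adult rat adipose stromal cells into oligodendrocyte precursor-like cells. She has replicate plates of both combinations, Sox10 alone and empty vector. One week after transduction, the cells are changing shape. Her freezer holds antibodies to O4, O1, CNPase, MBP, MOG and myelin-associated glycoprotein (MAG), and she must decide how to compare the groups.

Question 1. Most people would now count O4-positive cells. Why would that mislead her?

Answer. Sox10 by itself causes proliferation and O4 expression in flat, vacuolated cells that have not converted. Adding Olig2 gives some branching, so even branched O4-positive cells may flatter an incomplete combination. It is also too early, as the first converted cells take three to four weeks.

Question 2. Which antibody should decide the ranking?

Answer. She should use MAG, which is missing from the starting cells and emerges unusually early in this system. O1, CNPase and some MBP and MOG are present before any treatment. Because the evidence is qualitative and from one laboratory, she should confirm that her empty-vector and Sox10-only wells are largely MAG-negative.

Question 3. How should she calculate the score?

Answer. She should maintain transgene expression, fix at about four and six weeks, and image whole wells. With the threshold set from empty vector, she counts MAG-positive cells having a small soma and branches. She divides by intact nuclei, multiplies by 100 and compares with Sox10 alone.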